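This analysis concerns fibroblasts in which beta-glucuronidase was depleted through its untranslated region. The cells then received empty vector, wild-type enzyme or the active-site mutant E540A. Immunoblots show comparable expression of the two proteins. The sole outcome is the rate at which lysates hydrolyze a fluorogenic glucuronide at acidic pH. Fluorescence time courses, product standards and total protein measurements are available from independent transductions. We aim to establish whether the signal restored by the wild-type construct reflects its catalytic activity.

We will compare initial hydrolysis rates directly between wild type, E540A and empty vector. For each lysate, we will fit the linear part of the time course, subtract the substrate-only slope, convert fluorescence to product using the standards, and divide by total protein. Each independent transduction will count as one replicate, and differences will be reported with confidence intervals.

One active-site mutant is sufficient for this purpose. Variants inactivated through other domains are needed when the outcome is a downstream behavior, such as migration, that a mutant could fail to restore because it has lost a binding partner. Our outcome is the catalyzed reaction itself. Even if E540A also changed the protein's conformation, the missing signal would still represent missing hydrolysis.

If wild type raises the rate while E540A remains near empty vector, we will attribute the restored signal to the activity of the re-expressed enzyme. The empty-vector rate will account for residual endogenous enzyme and other background. The conclusion will apply to substrate hydrolysis in lysates.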